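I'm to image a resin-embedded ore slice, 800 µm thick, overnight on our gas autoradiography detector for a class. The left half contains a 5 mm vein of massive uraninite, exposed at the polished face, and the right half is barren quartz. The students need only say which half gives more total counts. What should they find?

Uranium alphas escape from only the top 20 µm or so, but the vein reaches the surface, so burial is no concern. Reading bright patches as sources does risk admitting imitations, as when two unfused plant virus shells are scored as one properly joined particle. Beyond about 100 µm thickness, air pockets can add faint spots, probably by discharge, that neither spectra nor moving the slice reliably reveal. For a grain census I'd have to separate steady signals from rising pockets and fading dust.

Pockets may well appear here, but they would matter only if faint spots could tip the answer. Millimetres of solid uraninite will overwhelm them in the total. I'll simply sum each half, and expect the left to win by a wide margin.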